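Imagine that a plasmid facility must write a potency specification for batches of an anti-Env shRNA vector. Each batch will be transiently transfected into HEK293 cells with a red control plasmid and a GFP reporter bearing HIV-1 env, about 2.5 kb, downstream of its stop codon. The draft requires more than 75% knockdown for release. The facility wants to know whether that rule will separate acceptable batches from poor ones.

Begin with what the cytometer supplies. If Q is green fluorescence divided by red, knockdown is K = 100 × (1 − Q for the batch / Q for empty vector).

The ratios remove differences in transfection and baseline brightness. They leave in any difference in how strongly the reporter responds to the hairpin, and in this assay most anti-Env hairpins silence 1.5–3 kb inserts less than short fragments. Write this as K(long) = K(short) − D, where D averages roughly 15 percentage points.

Requiring K(long) > 75 is then equivalent to requiring K(short) > 75 + D, or about 90 for a typical hairpin. The draft could thus reject correctly made batches of a good plasmid. Since D for this particular hairpin is unknown, lowering the limit by 15 would be guesswork.

The direct solution is to measure K(short). Clone 425–650 bp of env spanning the target site after the GFP stop codon, and verify once that a reference batch passes on it and suppresses the native transcript. Write that exact fragment into the specification, with a 48-hour reading, knockdown above 75% and red fluorescence near the control value.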